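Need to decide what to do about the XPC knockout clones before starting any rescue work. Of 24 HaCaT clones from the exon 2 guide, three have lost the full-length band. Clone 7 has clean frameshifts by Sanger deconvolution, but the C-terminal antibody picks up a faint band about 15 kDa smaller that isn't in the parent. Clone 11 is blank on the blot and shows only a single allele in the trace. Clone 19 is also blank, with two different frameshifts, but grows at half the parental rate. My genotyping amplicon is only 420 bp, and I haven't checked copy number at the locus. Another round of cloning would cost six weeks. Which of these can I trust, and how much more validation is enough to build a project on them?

Clone 11 is your best prospect, but none is proven yet. I would spend two weeks validating 11 and 19.

- Drop clone 7. A new, smaller band suggests downstream initiation or exon skipping, and N-terminally truncated XPC can retain repair activity.
- Clone 11 could be homozygous or carry a deletion that removes a primer site. Run a 3 to 5 kb PCR with long-read sequencing, plus copy-number qPCR or ddPCR against the parent. A deletion confined to XPC is acceptable.
- Clone 19 is probably null, but HaCaT is aneuploid, so include it in those checks. XPC loss should not halve unstressed growth, so suspect a clonal defect and test for mycoplasma.

The deciding experiment is functional. Give 10 to 20 J/m² UVC and measure 6-4 photoproducts by dot blot at zero, one, three and six hours. The parent should clear most, while a null should retain most. Also run a long XPC exposure, using clone 7 as your control for detecting truncated protein.

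Enough means all alleles accounted for, no protein, defective repair, and restoration by near-endogenous XPC, which your rescue will supply. Build on 11 and confirm key findings in 19, comparing each with its own rescued line. Start a pool with a guide in a later exon now, and clone it only if either fails.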